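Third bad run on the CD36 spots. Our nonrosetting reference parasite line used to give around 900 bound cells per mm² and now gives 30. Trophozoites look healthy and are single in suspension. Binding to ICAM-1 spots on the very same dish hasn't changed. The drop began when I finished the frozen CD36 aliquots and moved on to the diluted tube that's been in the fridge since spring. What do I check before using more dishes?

The refrigerated CD36 has almost certainly lost activity. Dilute protein adsorbs to the tube and deteriorates over months, and unchanged ICAM-1 binding argues against a problem with the dishes, washing or general parasite adhesiveness.

Get a fresh vial or borrow a working frozen aliquot, then spend one dish on duplicate spots of fresh CD36, old CD36, ICAM-1 and PBS. Keep your usual coating concentration and blocking conditions.

- If only the fresh CD36 returns to around 900 cells per mm², discard the old tube and exclude the CD36 results from those three runs.
- If both CD36 preparations fail, check the new protein's concentration and reconstitution, then test a second known CD36 binder, or put your line on CD36-expressing CHO cells.
- If the protein works with another line, or yours also fails on the CHO cells, suspect var switching. Thaw an earlier stock or reselect on CD36. The timing makes this much less likely.

I wouldn't try rescuing the old tube by coating more, because you can't know how much remains active. Freeze the replacement at -80°C in single-use aliquots in low-binding tubes, at the supplier's recommended stock concentration, and dilute just before spotting. While you wait for it, freeze some ring-stage parasites so further time in culture doesn't add another variable.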